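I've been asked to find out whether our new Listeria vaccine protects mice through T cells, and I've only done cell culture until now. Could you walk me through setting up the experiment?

The standard approach is to vaccinate mice, remove their T cells with antibodies just before challenge, and see whether protection disappears. Depleting after vaccination lets immunity develop normally first.

Start with your vet and an experienced mouse colleague, because you'll need animal and biosafety level 2 approval, plus injection and dissection training. Listeria is particularly dangerous to anyone pregnant or immunocompromised, so talk to occupational health. Then run a small pilot to confirm that the vaccine protects and to settle the challenge dose.

- Use sex-matched C57BL/6 mice aged 8 to 10 weeks, with about eight per group. Compare mock and vaccinated mice, each given either isotype control or anti-CD4 plus anti-CD8. Add vaccinated groups with each antibody alone if you can, since CD8 cells usually dominate Listeria protection.
- Wait about four weeks after the last vaccination so that innate activation subsides.
- Inject 200 µg each of in vivo grade GK1.5 (anti-CD4) and 2.43 (anti-CD8) intraperitoneally three days and one day before challenge. Give controls the same total amount of rat IgG2b isotype.
- Confirm over 95% depletion by flow cytometry in blood before challenge and spleen at harvest. Use noncompeting staining clones, such as RM4-4 and an anti-CD8 beta, because the injected antibodies can hide surviving cells.
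- Challenge intravenously, typically with 10,000 to 100,000 CFU of a standard strain such as 10403S, depending on your pilot. Plate the inoculum to learn the actual dose.
- Weigh and monitor at least daily against agreed humane endpoints. On day 3, homogenize spleen and liver, plate serial dilutions on BHI agar, and compare log CFU per organ.

A good vaccine lowers counts a hundredfold or more. If depletion erases that advantage over the matching mock group, protection depends on T cells. If protection remains, check tissue depletion first, then transfer T cells or serum from vaccinated mice into naive ones to see which protects. Practice the plating beforehand, and repeat the experiment once.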